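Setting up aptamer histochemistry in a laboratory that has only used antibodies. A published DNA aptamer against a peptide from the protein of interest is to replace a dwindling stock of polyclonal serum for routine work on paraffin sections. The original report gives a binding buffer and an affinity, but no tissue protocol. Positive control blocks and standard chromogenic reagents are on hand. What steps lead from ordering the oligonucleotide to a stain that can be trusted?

Order the exact published sequence and a scrambled control, HPLC purified, with biotin on a spacer. Heat to 95 °C for five minutes in binding buffer, cool, then add any magnesium.

On positive sections, compare citrate pH 6, Tris-EDTA pH 9 and no retrieval. Block peroxidase and endogenous biotin, then apply BSA with 0.1 mg/mL salmon sperm DNA. Try 50, 200 and 500 nM aptamer for an hour, wash in binding buffer, and develop with streptavidin-HRP and DAB.

Trust it when scrambled, no-aptamer and negative tissue controls are blank, excess peptide removes staining, and it matches the serum across about ten positive and ten negative cases. Reserve that serum now, because some peptide aptamers never recognise fixed protein.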